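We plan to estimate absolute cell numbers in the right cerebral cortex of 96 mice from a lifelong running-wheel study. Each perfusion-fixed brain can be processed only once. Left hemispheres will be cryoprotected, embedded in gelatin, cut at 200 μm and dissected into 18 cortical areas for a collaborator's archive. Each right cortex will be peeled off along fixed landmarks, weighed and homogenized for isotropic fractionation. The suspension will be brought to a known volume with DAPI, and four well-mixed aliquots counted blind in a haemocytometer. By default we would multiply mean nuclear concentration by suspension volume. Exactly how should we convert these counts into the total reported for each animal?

I need the number of cells in one right cortex, and the method gives me the concentration of nuclei in a suspension containing that whole cortex. Multiplying by volume is valid provided that nuclei are conserved, evenly suspended and close to one per cell.

Could tissue be missing from the total? Sectioning and subdivision would lose material, but those steps apply only to the left hemisphere, as does the gelatin. The right cortex is homogenized whole, and fixed landmarks keep its boundaries consistent. Fixation shrinkage, or a running effect on cortical size, changes weight and density but does not distort a total count, so weight does not belong in the conversion.

The most plausible way I could get a precise but wrong number is through nuclei lost or broken in homogenization. But fixed nuclei are robust, which is the basis of the method, and nothing here suggests unusual loss or a difference between runners and controls. A recovery factor would be a number I had made up. Settling and observer bias are covered by mixing and blind counting. A few hundred nuclei in each of four aliquots would put Poisson error near 3%, and multinucleate cells are too rare in cortex to matter. DAPI labels neuronal, glial and vascular nuclei alike, which suits a total cell count.

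That leaves the arithmetic. For each aliquot I divide the nuclei counted by the chamber volume examined, then average the four concentrations. In a standard chamber 0.1 mm deep, a 1 mm² square holds 0.0001 mL, so the total is the mean count per such square × 10,000 × the final suspension volume in mL, including the DAPI. A dilution factor enters only if the aliquots were diluted further.

I see no risk that warrants changing the default. I would report mean concentration times suspension volume as total cells in the right cortex, one value per mouse, without correction or doubling.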